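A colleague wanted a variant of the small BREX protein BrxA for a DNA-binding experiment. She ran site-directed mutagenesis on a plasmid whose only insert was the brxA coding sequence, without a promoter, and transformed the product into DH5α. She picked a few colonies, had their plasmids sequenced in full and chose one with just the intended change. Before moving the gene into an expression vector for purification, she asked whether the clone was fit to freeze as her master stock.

The clone is fit to freeze, and DH5α was a sensible choice.

The first host deserves extra thought when a plasmid expresses an entire phage-defence operon. An active system may harm some strains, favouring cells that have picked up defective copies. Such assemblies should go straight into a strain known to keep the system intact and working. A run of clones with assorted inactivating changes would be a reason to change hosts.

Her plasmid holds only brxA, with no promoter and none of its partner genes. It cannot produce a working BREX system, so there is no defence activity for the host to select against. Her sequencing also covers the whole plasmid and shows nothing unexpected. Repeating the transformation in other strains would answer no open question.

She should grow the verified clone under selection, freeze a glycerol stock and subclone the gene as planned. After confirming the expression construct by sequencing, she can purify the variant and measure its DNA binding alongside wild-type BrxA.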